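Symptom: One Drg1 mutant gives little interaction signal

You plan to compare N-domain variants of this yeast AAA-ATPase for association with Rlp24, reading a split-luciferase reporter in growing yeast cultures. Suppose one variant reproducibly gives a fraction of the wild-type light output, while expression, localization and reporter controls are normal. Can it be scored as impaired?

The light arises when tagged partners meet inside cells and reassemble luciferase. Drg1 binding results do depend on preparation when the enzyme is purified: a variant isolated without nucleotide can fail to bind, yet bind when isolated with ADP. Your proteins never leave the cytoplasm, where they fold and work amid the cell's own nucleotides, so they have no purification history. Subtract background, normalize to wild type, and score the variant as showing reduced Rlp24 association in cells.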